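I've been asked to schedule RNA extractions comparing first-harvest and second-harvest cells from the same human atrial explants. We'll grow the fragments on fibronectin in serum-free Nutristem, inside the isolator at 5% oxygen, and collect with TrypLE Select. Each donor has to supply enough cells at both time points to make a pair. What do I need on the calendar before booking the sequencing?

Both samples have to come off the same dish, serum-free, in an isolator. That matters because such atrial cultures give a normal first collection and very little afterwards if I only refeed. I'd lose my pairs and might blame exhausted tissue, although cells can still be emerging.

Renewing the fibronectin gives a robust second harvest. So, immediately after collection one, I'll cover the surface with 10 µg/mL fibronectin in saline for 30 minutes, exchange it for complete serum-free medium and resume culture. That half hour goes on the calendar for every donor.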